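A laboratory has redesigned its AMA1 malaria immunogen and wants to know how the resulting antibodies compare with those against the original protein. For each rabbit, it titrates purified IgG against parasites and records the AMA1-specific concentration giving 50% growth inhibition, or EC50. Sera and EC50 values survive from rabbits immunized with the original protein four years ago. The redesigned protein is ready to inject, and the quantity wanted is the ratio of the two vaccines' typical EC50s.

Immunize a fresh group with the original protein, on its original regimen, randomizing one batch of rabbits among it, the redesign and negative controls. To see why, write each measurement as a sum:

log EC50 = V + C + A + e.

Here V represents the vaccine, C the cohort, A the assay run, and e individual variation.

Subtracting the old records from new results leaves ΔV + ΔC + ΔA, plus noise. Re-assaying the old sera alongside cancels ΔA. However, ΔC belongs to the antibodies themselves, so it survives both re-assay and normalization to specific IgG. Adding rabbits only shrinks the noise. The cohort term can amount to two- or threefold in either direction, although that estimate rests on little evidence.

Groups immunized and assayed together share both C and A, so their mean difference, d, estimates ΔV alone. With natural logs, n rabbits per group and pooled standard deviation s, the ratio is exp(d), with limits exp(d ± t × s × √(2/n)), where t is Student's critical value.

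The archive lets you check the other terms. Its repeated minus original values estimate drift or storage damage. If that is negligible, fresh comparator minus re-assayed archive estimates ΔC, including any vaccine-lot effect.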